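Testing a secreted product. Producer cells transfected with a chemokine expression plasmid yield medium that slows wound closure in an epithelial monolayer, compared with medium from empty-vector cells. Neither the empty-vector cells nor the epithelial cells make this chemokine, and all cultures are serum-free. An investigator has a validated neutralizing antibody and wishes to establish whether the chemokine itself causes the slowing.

A quick negative result from complete blockade can wrongly clear a factor when cells need its normal level to migrate, because removing everything leaves them slow for a new reason. Here, however, the control cultures contain none of the chemokine. Complete neutralization simply recreates the control condition.

The investigator should therefore use one saturating dose in both media, alongside matched isotype wells. Closure that returns to the empty-vector rate implicates the chemokine. Persistent slowing, with blockade verified, points to another change in the medium.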